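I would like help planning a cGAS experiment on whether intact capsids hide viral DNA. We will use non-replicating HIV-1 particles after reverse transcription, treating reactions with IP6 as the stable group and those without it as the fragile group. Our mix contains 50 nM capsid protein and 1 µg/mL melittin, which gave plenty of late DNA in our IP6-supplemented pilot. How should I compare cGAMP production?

Your fragile group may not be fragile. Melittin below about 2.5 µg/mL can support late synthesis without IP6, possibly by leaving protective membrane, so equal cGAMP could mislead you. That threshold is tentative. Before comparing groups, run 1, 2.5, 5, 10 and 20 µg/mL with and without 40 µM IP6, expecting to work near 10. Select a dose that keeps supplemented DNA abundant and puts the plus-IP6/minus-IP6 late DNA ratio on its upper plateau. Then measure cGAMP there, checking interference with naked DNA, since melittin above roughly 25 µg/mL can inhibit sensing.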